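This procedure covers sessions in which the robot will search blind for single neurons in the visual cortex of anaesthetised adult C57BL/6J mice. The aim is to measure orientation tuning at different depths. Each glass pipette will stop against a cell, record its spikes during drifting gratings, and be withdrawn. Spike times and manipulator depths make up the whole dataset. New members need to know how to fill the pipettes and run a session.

Use ordinary ACSF. The choice of fill causes trouble when a blind pipette is also used to electroporate a plasmid into mouse neurons. In that work, saline and ACSF detect cells but fail to label them, so potassium gluconate internal solution is the default. These sessions collect only spikes and depths. No membrane is electroporated and no DNA has to be expressed, and ACSF detects neurons well.

1. Filter the ACSF at 0.2 µm and backfill a 3–6 MΩ pipette. Filtering removes particles that would block the tip.

2. Mount the pipette, place the reference electrode in the fluid over the craniotomy, and zero the manipulator at the brain surface. All reported depths depend on this zero.

3. Enter the brain at about 150 mbar. The outward flow keeps the tip clear as it passes through tissue.

4. At the target depth, lower the pressure to about 15 mbar and advance at about 2 µm/s. A slow approach lets the robot stop before it damages a cell.

5. Stop when resistance rises by 8–10%, and release the pressure. The rise signals contact, and leaving the membrane intact preserves the neuron's natural firing.

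6. Look for spikes of consistent shape, showing a few gratings if the cell is quiet. Spikes distinguish a neuron from other things that raise resistance.

7. Present the full set of gratings in shuffled order, with blank periods between them. Shuffling prevents slow changes in anaesthesia from resembling tuning, and the blanks provide a baseline.

8. Save spike times, stimulus times and depth together, so that each tuning curve can be calculated and placed in the cortex.

9. Withdraw the pipette and replace it, because a clean tip makes better contacts. Fill the new one with the same ACSF and move to the next site.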